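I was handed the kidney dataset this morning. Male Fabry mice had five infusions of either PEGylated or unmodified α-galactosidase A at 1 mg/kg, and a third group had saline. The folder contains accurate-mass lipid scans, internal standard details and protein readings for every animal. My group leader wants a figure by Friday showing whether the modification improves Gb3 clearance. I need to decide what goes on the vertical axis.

I am tempted to plot total Gb3, but kidney contains mono- and di-hydroxylated forms that hardly move with enzyme. If they made up half the starting amount, and the enzymes left 5% and 15% of the rest, I would be plotting 52.5% against 57.5%. A threefold difference would almost vanish.

So my axis should show non-hydroxylated Gb3. I will first fix a species list across saline and treated samples, classifying each by whether it has zero, one or two extra hydroxyls, spaced 15.9949 Da apart. After scaling to standard and protein, I will total each class within each mouse. The headline number will be the PEGylated-to-unmodified ratio of geometric means for the non-hydroxylated class, with its confidence interval.

A second panel will show all three classes and the total as percentages of saline. The resistance has only modest evidence behind it, and I should see whether PEGylation changes it. I will also regroup by chain length and unsaturation to test other explanations. I must not call leftover Gb3 proof of poor delivery, since poor hydrolysis could also explain it.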